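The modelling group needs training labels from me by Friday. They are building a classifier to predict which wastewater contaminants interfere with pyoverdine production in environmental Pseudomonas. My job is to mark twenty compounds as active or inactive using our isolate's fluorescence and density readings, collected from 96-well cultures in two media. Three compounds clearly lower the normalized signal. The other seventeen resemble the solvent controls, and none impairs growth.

Typing "inactive" seventeen times could teach the model that real inhibitors are harmless, and validation on similar plate data would never expose the error. Wells can limit oxygen and hold pyoverdine down in the controls, concealing even a large reduction. Both media share that weakness.

I'll therefore retest all seventeen in 50 mL Erlenmeyers holding 5 mL of one screening medium, at 180 rpm and the top screened dose. Each batch needs parallel plates with identical inoculum, medium, solvent and temperature. I want three biological replicates and solvent controls per format, harvested at equivalent growth phases.

After subtracting compound blanks and dividing fluorescence by density, I'll calculate R = treated/control for each format. A compound earns "no substantial effect" only when both confidence intervals exclude a meaningful change. Where formats disagree, I'll supply both labels and follow up with doses in the responsive format.

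The evidence for vessel dependence is too narrow for me to guess how many labels will change. Friday's file will say "no effect detected in microplates; flask result pending."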